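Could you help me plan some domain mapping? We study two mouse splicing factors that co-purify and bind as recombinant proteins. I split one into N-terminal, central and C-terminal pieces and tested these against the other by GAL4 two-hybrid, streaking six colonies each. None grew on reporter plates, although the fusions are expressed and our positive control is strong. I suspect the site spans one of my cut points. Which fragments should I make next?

Hold off on cloning, because you have not yet excluded any of these pieces. A real interaction can turn on the reporters in as few as 5–20% of colonies carrying both plasmids. Zero out of six is compatible with a responding fraction as high as 39%, and neither your blot nor your positive control addresses that. The change that matters most is to test many colonies, each on its own. Don't pool them, as you would lose the fraction you need to measure.

1. Start with the full-length pair. Take 100 colonies from medium without tryptophan and leucine through steps 3–5 to estimate its responding fraction, p.
2. Size the fragment tests from that. For a 95% chance of seeing any responder, you need n ≥ ln(0.05)/ln(1 − p), which gives 59 at 5%. The working range is 50–100, and I would use 100 because your next constructs depend on the negatives.
3. Patch each colony lightly onto a numbered grid on X-α-Gal medium that also omits histidine and adenine. Make a matching patch on medium selecting only for the plasmids.
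4. Do the same with equal numbers of bait plus empty prey and prey plus empty bait. You cannot interpret rare positives without their background rate.
5. Read everything together after three to five days. Divide the patches that both grow and turn blue by the viable colonies tested.
6. Compare each pair with its controls by Fisher's exact test. For scale, 6/100 against 0/100 would give a two-sided P near 0.03. Add colonies if it is close.
7. Transform again, and call an interaction if the excess returns. Describe a zero as "not detected", with a 95% upper limit of about 3/n.
8. Check any infrequent positive by pull-down with your recombinant proteins, and don't read the percentages as affinities.

The low range rests on very limited evidence, and these statistics are safeguards rather than validated cutoffs. Step 1 will show how your own pair behaves.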